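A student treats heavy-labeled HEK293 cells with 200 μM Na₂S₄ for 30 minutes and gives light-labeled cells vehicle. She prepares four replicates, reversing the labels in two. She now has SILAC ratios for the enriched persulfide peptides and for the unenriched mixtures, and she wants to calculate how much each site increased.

Each observed ratio equals induction times mixing imbalance: R = F × M. After brief NaSH or Na₂S exposure, F can stay near one almost everywhere. Other cells gain total signal over hours, for untested reasons, so those salts need piloting beside polysulfide.

Her donor, however, is already a polysulfide, which modifies thiols directly, so she proceeds normally. Non-cysteine peptides cannot be persulfidated, making their median input ratio an estimate of M. Hence F = R/M. Call cysteine peptides quantified in at least three replicates increased when F ≥ 1.3 and a one-sample t-test of log F gives p ≤ 0.05.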